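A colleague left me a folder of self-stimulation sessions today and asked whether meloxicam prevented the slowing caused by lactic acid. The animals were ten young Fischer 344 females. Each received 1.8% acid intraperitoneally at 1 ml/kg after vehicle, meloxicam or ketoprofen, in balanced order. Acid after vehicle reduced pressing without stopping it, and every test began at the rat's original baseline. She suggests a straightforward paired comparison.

Does using one concentration matter here? It causes trouble when males and females share a solution despite differing sensitivity. In this strain, females need roughly a third of the males' 5.4%, and that full strength can all but halt their pressing, with recovery still incomplete after two weeks. A mixed cohort would therefore need separate pilots to match the depression.

This folder contains only females, though, and 1.8% gave them a partial deficit that cleared. The evidence behind those concentrations is modest and reports from other groups conflict, so the animals' own vehicle sessions and baselines are the check to trust. Both are satisfactory. Her paired comparison is right.

I will extract the plateau (Rmax) and half-maximal frequency (EF50) from sigmoid fits, then take Rmax before minus after and log EF50 after minus before. I need both because females may lose rate without shifting EF50. Next I'll estimate each drug's paired difference from vehicle, expecting ketoprofen mostly to protect Rmax. My conclusion will apply to females challenged with 1.8%.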